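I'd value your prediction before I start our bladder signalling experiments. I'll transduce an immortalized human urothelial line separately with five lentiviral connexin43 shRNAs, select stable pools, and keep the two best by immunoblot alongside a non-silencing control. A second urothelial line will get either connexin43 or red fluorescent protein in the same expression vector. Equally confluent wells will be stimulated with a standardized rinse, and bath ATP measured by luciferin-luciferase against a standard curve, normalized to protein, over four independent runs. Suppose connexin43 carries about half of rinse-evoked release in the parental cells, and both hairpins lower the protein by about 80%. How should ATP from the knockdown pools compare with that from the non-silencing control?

Start by splitting control release into a connexin43-dependent half and a half carried by other routes, such as vesicles and pannexin channels. If the first half scales with protein, an 80% knockdown reduces its contribution from 50 units to 10, while the other 50 remain.

One thing I'd consider is whether stable knockdown shifts clock genes or other ATP-release genes, so that you credit their effects to connexin43. To erase the expected drop, though, the remaining routes would have to increase their output by about 80%. Nothing here suggests compensation on that scale. Your non-silencing control shares the transduction and selection, agreement between two hairpins argues against sequence-specific off-target effects, and overexpression in a second line tests the opposite direction. These don't exclude every downstream effect of losing connexin43, but such effects are more likely to adjust the size of the drop than to overturn it.

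The other question is whether total protein on a blot tracks functional surface hemichannels. It need not do so exactly, but even if the functional pool fell by only 60%, or by as much as 90%, release would still be 70% or 55% of control. That leaves the prediction much the same.

I'd expect both knockdown pools to give roughly 60% of the non-silencing control's rinse-evoked ATP per unit protein, a reduction of about 40%. Most of the remaining signal would come from connexin43-independent routes, so substantial residual release would be entirely consistent with a successful knockdown.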